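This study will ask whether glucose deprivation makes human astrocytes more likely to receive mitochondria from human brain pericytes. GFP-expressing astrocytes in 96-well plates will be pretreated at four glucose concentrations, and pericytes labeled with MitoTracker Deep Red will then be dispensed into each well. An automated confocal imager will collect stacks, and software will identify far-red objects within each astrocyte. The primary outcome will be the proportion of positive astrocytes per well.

The analysis will include only plates whose pericytes have rested in dye-free medium for about 24 hours between staining and dispensing. With too short a washout, pericytes pass dye passively to astrocytes, and the software would count the astrocytes' own stained mitochondria as received ones. The day-long rest leaves almost no passive staining while preserving a visible donor label.

To meet this requirement, attached pericytes will be stained on the preceding day with 100 nM MitoTracker Deep Red FM in complete medium for 20 minutes. They will receive extensive PBS washes and five medium washes before resting. At harvest they will be rinsed with PBS, trypsinized and pelleted, and the pellet will be washed twice. Staining and dispensing times will be logged for every plate.

For each well, the number of astrocytes containing far-red objects will be divided by the number imaged. Selected wells will be filmed to follow mitochondria between cells. Plates seeded on the day of staining will be repeated, and glucose conditions will be compared across eligible plates, with independent cell preparations as replicates.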